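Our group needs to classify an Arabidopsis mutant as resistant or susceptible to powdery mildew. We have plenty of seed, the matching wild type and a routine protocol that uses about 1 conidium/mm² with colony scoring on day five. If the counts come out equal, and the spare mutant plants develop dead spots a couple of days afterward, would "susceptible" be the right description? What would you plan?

Hold that description until you have inoculated heavily and counted late. The routine protocol can miss the resistance of edr2-6, which also forms delayed lesions. Seven days after a heavy dose of Golovinomyces cichoracearum, its conidiophore density is about fivefold below wild type.

Divide one batch of three-week-old plants between two assays, with both genotypes in each and one source of spores. Run your routine assay on one half. Give the other about 100 conidia/mm², verified on agar-coated coverslips, and stain with trypan blue on day seven. Count mature conidiophores per mm² in five random 0.16 mm² fields on each of at least ten leaves per genotype, keeping dead and empty fields. Then calculate the mutant-to-wild-type ratio for each assay.

Is this sure to work? You can rely on it for edr2-6. For your mutant the advantage isn't established, so the dose and day are starting points, and the paired assays are your check. If the heavy, late ratio is clearly lower, report resistance that the routine protocol misses.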